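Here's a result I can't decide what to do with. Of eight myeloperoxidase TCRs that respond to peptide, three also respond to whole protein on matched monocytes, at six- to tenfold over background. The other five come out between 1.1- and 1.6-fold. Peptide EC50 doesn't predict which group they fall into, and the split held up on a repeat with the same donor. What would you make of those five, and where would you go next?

If their unloaded backgrounds are low, most likely those five recognize epitopes that these monocytes don't generate well from whole MPO. The three positives show that uptake and presentation work, and the lack of a relationship with EC50 argues against simple sensitivity. For now I would call them peptide-reactive, with no response to added protein under these conditions.

Check the raw unloaded values first, though. Monocytes contain their own MPO and may already present some epitopes, which would flatten a genuine responder's fold change. For any TCR with a high baseline, compare responders alone with unloaded monocytes plus class II blockade or isotype, each at 10 µg/mL, and try PBMCs for a quieter baseline. A blockable signal could also be alloreactivity or cross-reactivity, so attributing it to MPO takes further donors sharing only the restricting allele and MPO-deficient presenting cells.

Then sort all eight by epitope and restricting allele. If baselines are low and the split follows epitope, processing is the likely explanation, with the sequence either destroyed or poorly released. If a positive and a negative share both peptide and allele, that region is being presented, and the negative probably needs a different register, flanking residues or a conformation formed only by externally loaded peptide, as type B T cells do. Another possibility is a chemical difference, so check the epitopes for cysteines, oxidizable methionines and glycosylation sites, and confirm responses with freshly synthesized, purified peptide.

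Next I would run one experiment comparing intact MPO with reduced, denatured MPO at about 3, 10 and 30 µg/mL, on both monocytes and monocyte-derived DCs. Include a positive TCR, unloaded and peptide controls, and a second matched donor, since your repeat hasn't tested donor effects. Also add a low peptide dose together with protein to check that the preparation isn't suppressing responses, especially if your MPO is enzymatically active.

Rescue by denaturation suggests that folding or disulfides limit access. Rescue by DCs or a higher dose suggests a poorly produced but real epitope. If neither works, test truncated and extended peptides to look for register or terminal dependence. Expressing the antigen with a lysosomal targeting signal in matched cells is a useful fallback, while class II immunopeptidomics is worth the cost only if these receptors are central to the project.

I would move ahead with the three and keep the five banked. Before calling them irrelevant to disease, try presenting cells fed activated neutrophils or NETs, because MPO released in inflamed tissue may be cleaved and modified differently.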